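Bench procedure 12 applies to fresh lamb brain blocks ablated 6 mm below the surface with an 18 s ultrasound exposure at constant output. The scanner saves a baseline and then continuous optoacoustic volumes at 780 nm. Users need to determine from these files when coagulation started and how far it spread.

Identify coagulation by a rise that breaks off while the ultrasound is still on.

1. Average fractional change from baseline in 0.5 mm ellipsoidal shells around the focus to reduce noise.
2. Take the central downturn as probable onset. Coagulation probably blocks light, so brightness can miss the core.
3. Fit A(1 − exp(−t/τ)) to heating frames only, since cooling also lowers signal. Put the boundary in the outermost shell with an interrupted, above-noise rise and R² < 0.95.
4. Validate against histology, because other groups' findings vary.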